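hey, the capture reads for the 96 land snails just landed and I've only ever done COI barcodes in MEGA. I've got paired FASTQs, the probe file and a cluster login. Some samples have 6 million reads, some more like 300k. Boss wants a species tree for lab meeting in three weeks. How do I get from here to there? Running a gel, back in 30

Three weeks is doable. I'd use HybPiper for exon probes, or Phyluce for steps 2 and 3 if they're UCEs. Install through conda and test four samples before submitting job arrays.

1. Trim reads with fastp.
2. Assemble with HybPiper. It needs full target sequences, so ask the kit designer if your file contains only short baits.
3. Check recovery and paralog warnings, then retrieve sequences. Keep the 300k samples unless they recover under roughly 20% of loci.
4. Align with MAFFT --auto and trim with trimAl -automated1, keeping single-copy loci present in at least half the samples.
5. Build gene trees in IQ-TREE with -m MFP -B 1000.
6. Combine them with weighted ASTRAL and root on your outgroup.

Aim to finish assembly in week one. If time runs short, show a concatenated IQ-TREE tree.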